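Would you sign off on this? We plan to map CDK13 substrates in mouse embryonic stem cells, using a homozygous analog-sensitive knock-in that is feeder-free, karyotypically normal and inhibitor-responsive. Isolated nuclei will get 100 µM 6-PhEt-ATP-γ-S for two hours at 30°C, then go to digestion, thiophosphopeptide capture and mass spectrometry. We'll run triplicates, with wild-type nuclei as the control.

One step rests on a validation done for a different job. Showing that an activity can be blocked is quite separate from showing that it leaves a measurable amount of product. A rare enzyme, or one whose targets are mostly modified before the assay begins, can matter greatly to the cell and still deposit hardly any label.

You are relying on native amounts of CDK13 to label whichever sites happen to be free at harvest. Your control catches false hits, but nothing warns you of missing ones. A sparse result could persuade you that CDK13 is a highly selective kinase.

Its relative CDK12 has this difficulty: a knock-in that serves for inhibition can be inadequate for mapping, and extra kinase improves recovery. For CDK13 in stem cells that is only a suspicion, so add a pilot.

Label knock-in and wild-type nuclei, alkylate with p-nitrobenzyl mesylate, and blot for thiophosphate ester. A strong specific signal, followed by recovery of known substrates, clears your plan. Failing that, express tagged CDK13-AS in the knock-in, verify increased protein, and confirm by immunoprecipitation that it binds cyclin K. Repeat the blot, adding those nuclei with ordinary ATP as a control. Start the triplicates when the added kinase gives a clear rise in specific signal.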